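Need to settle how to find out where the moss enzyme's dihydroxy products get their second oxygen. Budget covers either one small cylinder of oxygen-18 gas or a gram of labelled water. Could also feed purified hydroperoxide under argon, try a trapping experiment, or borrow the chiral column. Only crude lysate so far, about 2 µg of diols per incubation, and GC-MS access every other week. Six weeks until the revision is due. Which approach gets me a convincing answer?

I'd buy the oxygen-18 gas, because it gives a readable result either way. Starting from fatty acid, diols four mass units heavier have taken both oxygens from the gas, while a gain of two points to water for the second. The monohydroxy product in the same sample tells you the enrichment you achieved.

Rehearse with ordinary oxygen first. Degas 1 to 2 mL of buffer in a septum vial with vacuum and argon cycles, admit the gas, then inject argon-flushed lysate and your usual substrate. Reduce the products with triphenylphosphine, methylate, hydrogenate and make the TMS ethers, whose cleavage fragments locate each label. Your 2 µg should be ample for selected ion monitoring, but pool three to five incubations for full spectra. Include unlabelled and boiled lysate controls.

In the same session, feed unlabelled purified hydroperoxide under the labelled gas. Label at the second position demonstrates another oxygenation. If that position is labelled only when you start from fatty acid, its oxygen came from the hydroperoxide. If neither experiment labels it, water is the likely source.

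Use the first GC-MS slot for unlabelled fragments, the second for labelling and the third for repeats. Order the gas today, and freeze spare labelled extracts in case the cylinder leaks. Between slots, quench a very short incubation with excess acidified methanol, since methoxy adducts would support an epoxide opened by water. If your substrate is alpha-linolenic acid, also check any old extracts kept in methanol for a 1:1 pair of these adducts, since its 15,16-epoxytriene may survive extraction and react slowly in storage. Argon incubations and chiral analysis provide only supporting evidence, especially with crude lysate.

Labelled water is the better buy if the gas cannot arrive within three weeks or you already have good evidence for an epoxide. Use 100 µL incubations at 50% enrichment or more, and read fragments lacking the carboxyl group, which can acquire label by exchange.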